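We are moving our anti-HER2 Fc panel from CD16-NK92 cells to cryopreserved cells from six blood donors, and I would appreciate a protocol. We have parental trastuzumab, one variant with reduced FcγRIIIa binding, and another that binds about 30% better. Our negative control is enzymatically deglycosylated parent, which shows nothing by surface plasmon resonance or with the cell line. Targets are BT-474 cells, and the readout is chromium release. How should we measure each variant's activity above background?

The most important change is to handle your negative control as a fourth test antibody. Primary cells can respond to around a hundredth of the dose that NK92 cells need, so your earlier negatives do not establish that it will be inactive.

1. Isolate CD56+ cells and let them recover overnight. Incubate them with labelled targets at 5:1 for three hours.
2. Give all four antibodies the same tenfold series, from 0.0001 to 1,000 ng/ml, for every donor. Drop uninformative low doses after a pilot. Expect the parent to level off near 10 ng/ml, about where the deglycosylated antibody starts working. Its curve may sit some 200-fold rightward and reach around 40% of parental lysis.
3. Take background from wells containing only effectors and targets. Add CD16 blockade or F(ab')2 fragments to examine Fc independence, along with antibody-treated targets lacking effectors.
4. Convert counts to percent lysis with 100 × (sample − spontaneous)/(maximum − spontaneous), and subtract that donor's background. Using the deglycosylated signal instead could cost you up to about 40% of genuine high-dose killing.
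5. Look for both parental plateaus and a control that falls to background on dilution. Describe it as inactive only at those background-level doses.
6. Use four-parameter logistic fits to obtain within-donor log EC50 differences and ratios of maximum lysis. For anything still climbing, give lysis at 1 µg/ml and the dose shift needed for equal lysis.
7. If the control kills, check for remaining glycosylated antibody, since about 0.5% could explain the shift. Cooperation among weak Fc contacts is another possibility, though unproven.

Keep the NK92 assay for your stronger binder, because primary cells may hide modest gains. These expectations rest on one antibody and one target line, so let your pilot confirm them.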